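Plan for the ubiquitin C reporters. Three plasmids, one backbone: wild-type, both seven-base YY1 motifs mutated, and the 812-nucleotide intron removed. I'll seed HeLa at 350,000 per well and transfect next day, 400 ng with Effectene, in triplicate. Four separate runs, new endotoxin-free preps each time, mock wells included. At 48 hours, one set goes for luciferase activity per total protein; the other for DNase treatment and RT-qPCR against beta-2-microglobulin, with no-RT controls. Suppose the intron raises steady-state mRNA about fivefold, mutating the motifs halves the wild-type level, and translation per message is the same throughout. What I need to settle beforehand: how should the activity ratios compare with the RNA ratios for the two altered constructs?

Luciferase activity depends on the amount of message, translation per message and the enzyme's lifetime. The constructs encode the same protein and translation is taken as equal, so activity should follow RNA unless something distorts one measurement relative to the other.

Unequal delivery is one candidate. For a plasmid of roughly 6 kb, removing 812 nucleotides gives about 15% more copies in 400 ng, and preparations may also vary in uptake. However, extra delivered plasmid raises RNA and enzyme together, and both are normalized to measures of the whole cell population. Delivery could slightly shift both ratios without separating them. Four independent preparations also make a consistent twofold or fivefold delivery artefact unlikely.

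Timing could matter if protein accumulated for days while the message declined. Firefly luciferase has a half-life of roughly three to four hours in mammalian cells, so activity at 48 hours reflects recent message levels. Any remaining lag should be similar across constructs sharing a backbone.

Residual plasmid deserves a numerical check, since 400 ng is roughly 60 billion molecules, or about 100,000 per cell at transfection. Carryover would inflate the weakest RNA signal most, pulling its ratio towards one. DNase treatment addresses this, and the no-RT controls measure it directly. A gap of five cycles means only about 3% contamination, far too little to obscure these differences.

The activity ratios should therefore match the RNA ratios within experimental error. With wild type set to 1, the YY1 mutant should give about 0.5 and the intronless construct about 0.2 in both assays. Activity divided by RNA should be about 1 for each, and the mutant should remain about 2.5 times as active as the intronless construct. The plan can proceed as written.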